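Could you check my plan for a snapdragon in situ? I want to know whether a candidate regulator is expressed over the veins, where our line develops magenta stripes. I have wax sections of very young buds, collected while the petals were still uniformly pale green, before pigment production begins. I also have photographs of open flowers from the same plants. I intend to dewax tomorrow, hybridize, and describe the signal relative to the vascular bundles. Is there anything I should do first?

Your buds were fixed before they made any floral pigment, so you can dewax as planned. With older, coloured snapdragon petals, you would first photograph the sections in wax, because magenta and yellow can survive embedding and then vanish during dewaxing and later processing. Your sections have no stripes to record, and the veins you will use as landmarks will remain visible.

Hybridize as usual, with a sense probe on neighbouring sections. Photograph the developed signal with the vascular bundles in view. In several buds, note which cell layer is labelled and whether labelled cells lie over or between the veins. Then use your open-flower photographs to establish which petal regions and veins eventually carry stripes, and ask whether expression occupies the corresponding positions.

Report this as a comparison between developmental stages. The petal grows considerably before opening, so agreement would show that early expression anticipates the striped regions, without establishing that exactly those cells later turn magenta.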